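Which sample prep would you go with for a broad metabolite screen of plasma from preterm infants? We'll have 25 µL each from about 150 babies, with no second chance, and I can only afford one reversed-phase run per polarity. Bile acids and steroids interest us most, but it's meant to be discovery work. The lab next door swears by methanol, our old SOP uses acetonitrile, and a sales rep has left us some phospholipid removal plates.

I'd use cold methanol. It gives broad, reproducible coverage and recovers both bile acids and steroids well. Acetonitrile removes protein more thoroughly but tends to lose more polar metabolites. I'd skip the plates, since they remove lipids you may want to discover and can retain other analytes. They make more sense for a later targeted assay.

Thaw on ice and add 100 µL of cold methanol containing labelled bile acid and steroid standards to each 25 µL. Vortex, hold at −20 °C for an hour, and spin at about 15,000 g for 15 minutes at 4 °C. Dry 100 µL of supernatant and reconstitute in 40 µL of 50% methanol. Split between two vials with inserts, keeping one at −80 °C for the second polarity, and inject 2 to 5 µL. End the gradient with a strong wash to clear phospholipids.

Pool another 10 µL of each supernatant, process it alike, and inject it every eight or so samples. Randomise extraction and run order, and include blanks.

Rehearse everything on 25 µL portions of spare plasma first. If early peaks are distorted, inject less. If you'd rather keep your acetonitrile SOP, try bringing the plasma to 1% formic acid before adding solvent (2.8 µL of 10% acid per 25 µL). This can improve signal and reproducibility, possibly by freeing protein-bound metabolites. Check your bile acids and steroids in five replicates with and without acid, then use one method throughout.

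Many steroids will be too scarce for an untargeted run, although their sulfates should show well in negative mode. Also record which babies received intravenous lipids, caffeine or steroids, as these can dominate the profiles.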